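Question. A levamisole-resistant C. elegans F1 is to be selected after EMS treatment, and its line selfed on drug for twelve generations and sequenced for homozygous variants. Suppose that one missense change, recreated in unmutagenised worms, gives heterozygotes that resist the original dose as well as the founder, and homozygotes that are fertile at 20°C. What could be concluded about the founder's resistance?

Model answer. The obvious worry is that the change is one of EMS's many bystanders, but its effect in unmutagenised worms excludes that.

Long propagation before analysis also matters, since less burdened members can displace the type one began with. When a gene needed for feeding is repressed in bacteria, weakly repressed cells may take over in this way. In worms, an F1 can owe its survival to two heterozygous recessive mutations, and selfing can probably purge one in an essential gene once the other suffices as a homozygote. Late sequencing would then miss a cause.

That account requires a retained allele too weak in one copy to explain the founder. Here one copy, in a clean background and at the original dose, reproduces the founder's resistance, so there was no necessary partner to lose. Conclude that this dominant allele is sufficient, and report it from the planned analysis without sequencing earlier stocks.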